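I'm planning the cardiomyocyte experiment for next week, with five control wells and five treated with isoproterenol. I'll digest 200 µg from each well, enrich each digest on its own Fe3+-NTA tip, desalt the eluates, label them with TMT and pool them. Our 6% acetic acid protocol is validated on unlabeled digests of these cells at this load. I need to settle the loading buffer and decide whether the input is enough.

Seeing TMT and Fe3+-NTA in one plan makes me think about phosphopeptides ending up in the flow-through. That can happen when peptides are labeled before they are loaded, and it can hide behind a clean eluate and ordinary reporter ratios. In that workflow I would measure recovery with labeled material and, if it was poor, try a milder load.

But my labeling step comes after elution. What goes onto each tip is a plain cardiomyocyte digest, the same material on which we validated the protocol. Whether the trouble comes from the tag itself, as seems probable, or from leftover labeling reagent, neither will be present during binding. There is no pooled load to exceed the capacity either, because each tip gets one sample at the validated amount.

Our existing recovery figure therefore applies, and a labeled versus mock-labeled pilot would test something these samples never go through. I'll load in 6% acetic acid, budget the 200 µg per well using our usual recovery, and label the desalted eluates as planned.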